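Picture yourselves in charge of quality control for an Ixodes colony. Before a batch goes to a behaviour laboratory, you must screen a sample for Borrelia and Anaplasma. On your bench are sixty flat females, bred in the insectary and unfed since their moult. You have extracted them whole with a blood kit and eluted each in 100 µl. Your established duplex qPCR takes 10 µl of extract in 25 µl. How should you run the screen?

Start by asking where the ticks have been, because that settles the template volume. Had these females been pulled off dogs or cats, I would stop you here. Such extracts can inhibit qPCR even when the tick is flat and a blood kit was used. Some reactions go entirely blank, for one target or both, and the rest look fine. You would then use about 2 µl per 25 µl, and confirm that volume by spiking 40–50 negative extracts and counting failures for each target.

But our females are laboratory-bred and unfed. The trouble seems to follow attachment to a host, and ticks like ours can be expected to amplify normally at 10 µl. Cutting the volume would only make a light infection easier to miss.

So load your 10 µl, include the usual extraction blanks and positive and negative controls, and read the results as they come. Laboratories do not all agree about inhibition in tick extracts, and you can check your own reagents by including spiked colony extract among those controls.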